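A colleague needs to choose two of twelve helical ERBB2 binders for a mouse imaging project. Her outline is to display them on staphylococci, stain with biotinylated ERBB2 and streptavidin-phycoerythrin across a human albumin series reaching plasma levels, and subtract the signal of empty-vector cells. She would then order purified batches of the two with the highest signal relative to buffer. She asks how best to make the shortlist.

That ranking could reward an assay effect. Here, high albumin brightens clones that keep binding ERBB2, while empty-vector cells stay at background, so subtraction leaves the gain untouched. Add an unrelated ERBB2 binder that does not bind albumin at every concentration, and compare curves without dividing, since gains need not be proportional. Rising with this reference shows retained binding, but proves neither better affinity nor freedom from competition. Set aside clones that fall while it holds or rises, and choose among the rest using independent affinity measurements, such as surface plasmon resonance.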